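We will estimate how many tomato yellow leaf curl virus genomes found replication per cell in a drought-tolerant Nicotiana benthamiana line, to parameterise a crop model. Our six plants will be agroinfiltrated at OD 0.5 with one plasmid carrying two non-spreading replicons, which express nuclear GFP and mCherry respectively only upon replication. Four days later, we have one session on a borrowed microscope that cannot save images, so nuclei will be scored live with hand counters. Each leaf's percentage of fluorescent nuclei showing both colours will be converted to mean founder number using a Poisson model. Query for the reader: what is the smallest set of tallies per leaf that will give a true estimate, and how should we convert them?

A low percentage of two-colour nuclei would suggest few founders, but the same signal arises if one replicon starts more often than the other. Sharing a plasmid equalises delivery without guaranteeing equal release or replication. With two founders per cell on average, an even split gives about 46% double nuclei among fluorescent ones, whereas a 90:10 split gives about 17%, which the symmetric formula would read as only 0.7 founders. Tallies of double and total nuclei cannot distinguish these cases, and no images will remain to revisit.

Separating the single colours resolves this. Let G, R and B be the green-only, red-only and double counts, with independent Poisson founder means g and r. Among red-positive nuclei, the fraction lacking green is R/(R+B), which equals exp(−g). Hence g = ln(1+B/R), and likewise r = ln(1+B/G). Three tallies supply two independent proportions for two unknowns.

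Dark nuclei might seem to require a fourth counter, but they cancel from both ratios, and they would mix cells never reached by Agrobacterium with cells where replication failed. Spread between cells cannot create doubles because the replicons do not move, and unreplicated DNA cannot because expression requires replication.

Two rivals survive. A faint second colour could be overlooked, lowering the estimate, so each nucleus needs inspection in both channels. Cells may also differ in T-DNA dose or permissiveness, which would strain the Poisson assumption. A further colour tally cannot test that, so the result remains a model-based estimate for this inoculum.

Keep three tallies per leaf: green-only, red-only and both, checking every nucleus in each channel. Calculate m = ln(1+B/R) + ln(1+B/G), then report m/(1−exp(−m)) as founders per infected cell, summarising across the six plants as replicates. This reliably handles unequal replicon success, although the absolute value remains conditional on independent Poisson founding.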